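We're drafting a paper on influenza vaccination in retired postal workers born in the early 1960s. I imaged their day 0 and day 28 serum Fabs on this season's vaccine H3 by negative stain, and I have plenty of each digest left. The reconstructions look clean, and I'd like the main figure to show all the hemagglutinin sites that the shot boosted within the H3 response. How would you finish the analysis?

A figure drawn now could label boosted sites as unresponsive. The shot can recall antibodies whose Fabs slip off vaccine H3 during purification yet hold an older strain. Extra Fab won't prevent that.

Express H3s your donors probably encountered, perhaps from 1968 and 1987, and map both days on each separately, with equal staining delays. Count every site that rises over its own antigen's baseline. Support for this effect is limited, especially within a subtype, so verify additions by competition on paired sera. Label the remaining sites undetected.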